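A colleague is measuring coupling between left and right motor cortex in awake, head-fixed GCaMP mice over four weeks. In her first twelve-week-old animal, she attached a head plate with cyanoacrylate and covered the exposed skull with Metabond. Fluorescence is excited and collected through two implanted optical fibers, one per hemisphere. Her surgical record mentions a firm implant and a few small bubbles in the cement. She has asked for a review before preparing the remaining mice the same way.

Her preparation is appropriate. Bubbles matter optically when a camera views the cortex through the adhesive. In that arrangement, self-curing materials can leave lasting blind spots, each of which also invalidates the matching point across the midline. UV-cured NOA61 beneath a coverslip is then attractive because faults can be removed before it hardens, although labs have had mixed success and anyone adopting it should check their windows weekly.

Here, the light travels through implanted fibers whose tips lie below the bone. The cement is outside the optical path, so its transparency has no bearing on the signal. Its job is to hold the fibers still, and Metabond does that well.

She should continue as usual:

1. Clean and dry the exposed skull, since moisture and residual tissue weaken the bond.
2. Level the head and drill small openings at matching coordinates on either side.
3. Check the transmission of each fiber, then lower both slowly to the same depth.
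4. Secure the fibers and head plate, cover the remaining bone with cement, and keep the ferrule ends clean.
5. Let the cement set fully before releasing the holders. This deserves the most care, because a loose fiber produces motion artifacts.
6. Cap the ferrules and provide the normal analgesia and recovery period.
7. At each session, confirm that the implant is firm, clean the connections, and use consistent light power.
8. Correct each trace for bleaching and motion, using a reference channel such as 405 nm excitation, and calculate the Pearson correlation between sides.
9. Confirm the tip positions histologically at the end.

A void that loosened the implant would call for attention, but a few small bubbles in a firm cap do not. She can prepare the remaining animals with the same materials.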